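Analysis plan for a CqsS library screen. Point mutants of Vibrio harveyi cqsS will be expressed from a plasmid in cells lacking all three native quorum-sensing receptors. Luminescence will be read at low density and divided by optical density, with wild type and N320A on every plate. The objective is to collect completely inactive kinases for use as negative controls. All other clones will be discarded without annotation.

Luminescence will be the screening criterion. Weakened CqsS variants can repress light as fully as wild type, so a direct autophosphorylation assay would be needed if dark clones were to be classified as normal. This screen seeks only dead kinases, which the reporter does detect, and it makes no claim about dark clones. Clones as bright as N320A will be retested, sequenced and checked by western blot, since an absent receptor also gives bright cells. Those that are reproducibly bright and express full-length protein will be accepted as hits.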